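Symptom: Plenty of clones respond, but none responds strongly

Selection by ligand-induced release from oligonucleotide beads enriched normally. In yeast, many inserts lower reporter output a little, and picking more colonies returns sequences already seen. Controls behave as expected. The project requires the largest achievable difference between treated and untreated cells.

Possible cause: The loading step removes RNAs whose docking sequence is paired within their own structure. Powerful switches can belong to this group, and extra capture rounds only deplete them further.

Remedy: Return to the unselected library and perform about ten rounds of column SELEX, using ligand-coupled resin and roughly 500 µM free ligand for elution. Save each pool, because reducing that concentration can lose good switches. Put rounds six, eight and ten into the reporter and retain expressing cells. For each clone, calculate (reporter/control without ligand) ÷ (reporter/control with ligand).

Judge these pools by their best individuals. Columns do not reward switching, so a median near one is no reason to quit. Allow several hundred clones or more, and retransform any that stand out.

Confirmation: Check whether the new hits bind the capture oligonucleotide. Weak hybridisation supports the diagnosis. Little is known about how often this remedy yields the top switch.

Limits: If coupling masks the ligand's binding groups, or you can screen few clones, keep the capture hits and adjust their closing stems.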